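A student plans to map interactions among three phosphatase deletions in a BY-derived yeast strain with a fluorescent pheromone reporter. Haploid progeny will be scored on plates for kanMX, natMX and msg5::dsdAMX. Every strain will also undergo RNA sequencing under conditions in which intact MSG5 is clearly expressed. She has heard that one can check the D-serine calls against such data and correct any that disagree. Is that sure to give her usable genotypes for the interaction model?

**Settling genotypes before fitting interactions**

Yes, independent verification and correction works, and expression data are suitable here because the intact gene is clearly expressed. Confirm that each supposed deletion strain gives only background MSG5 signal and that the transcript is detectable in every other strain. Correct the disagreements, retain the original plate calls separately, and leave ambiguous strains missing.

The effort is worthwhile because dsdAMX is misread more often than antibiotic markers. About one wrong call in ten, or more, is a working figure, drawn from one locus in one cross. With balanced alleles, random symmetric errors at that rate shrink interactions involving MSG5 by about 20%, which may hide weak ones. Errors that depend on the other deletions could create false interactions. Neither well-behaved parents nor a 1:1 ratio excludes these errors.

For any later batch without expression data, test both alleles by PCR in 20 growers, 20 nongrowers and the parents, and type the whole batch if a mismatch is confirmed. For the present strains, keep the antibiotic plate calls and fit the model using the corrected MSG5 genotypes.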